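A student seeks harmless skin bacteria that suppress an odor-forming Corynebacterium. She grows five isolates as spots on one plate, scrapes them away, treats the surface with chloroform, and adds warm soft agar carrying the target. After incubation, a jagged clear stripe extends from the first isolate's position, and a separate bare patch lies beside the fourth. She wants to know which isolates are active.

**What must she do first?** She should retest all five, one per plate, with an isolate-free control, accepting recurring inhibition of any shape.

**Why not credit the fourth isolate?** Poured agar may carry a poorly diffusing peptide far across the surface. Both stripe and patch could be real activity, but proximity does not reveal who made it.

**How can she check this explanation?** Evidence for it is limited, so she should pour replicates from different directions. Stripes that track the flow support it, while similar gaps on controls suggest defective overlays.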